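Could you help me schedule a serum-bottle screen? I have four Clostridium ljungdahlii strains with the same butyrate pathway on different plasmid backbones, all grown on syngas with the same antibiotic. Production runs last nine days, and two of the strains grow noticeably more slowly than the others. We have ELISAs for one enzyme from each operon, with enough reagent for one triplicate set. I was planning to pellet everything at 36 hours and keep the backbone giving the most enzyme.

Replace the 36-hour harvest with one timed to each strain's arrival at stationary phase. Backbones that look alike early may separate later, since expression can dwindle even under selection, and that may determine your best producer.

Run pilot growth curves in these bottles, replenishing syngas so that starvation doesn't create the plateau. Pellet each strain as it levels off, before density drops, and compare ELISA values per microgram of soluble protein.

Using this timing to compare plasmids in bottles is an extrapolation, so measure final butyrate and give it the last word.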